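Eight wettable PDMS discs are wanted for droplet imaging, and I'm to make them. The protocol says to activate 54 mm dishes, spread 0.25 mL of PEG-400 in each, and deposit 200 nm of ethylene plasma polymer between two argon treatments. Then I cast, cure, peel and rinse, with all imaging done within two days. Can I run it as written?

The familiar objection is that treated silicone turns hydrophobic again, but this coating wets strongly for at least a week and we need only two days.

What catches my attention is that a floating membrane must serve as the bottom of a mould. Although it forms at the surface, its survival can depend on the distance to the solid below. Its wrinkles probably act as feet, and where they can't touch down it gives way.

Spread over 23 cm², my 0.25 mL stands about 110 μm deep, while the wrinkles descend only 20–50 μm. Beyond roughly 50 μm of PEG the skin is incomplete, so I'd get eight discs at about 115°, and might even mistake that for unusually fast ageing.

The layer has to be 20–30 μm, so I'm replacing the pipetting step. I'll weigh each activated dish, cover its floor with about 0.1 g/cm² of PEG, and leave it under vacuum with its opening tipped downward at 35°. After 60 minutes I'll weigh it again, looking for 50–78 mg of liquid. Any heavier dish goes back to drain before it sees the plasma.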